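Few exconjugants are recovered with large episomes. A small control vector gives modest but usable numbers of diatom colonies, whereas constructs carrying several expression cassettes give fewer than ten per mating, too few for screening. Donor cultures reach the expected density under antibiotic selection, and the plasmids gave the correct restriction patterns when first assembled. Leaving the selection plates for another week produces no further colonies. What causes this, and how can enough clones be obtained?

Most likely, a mediocre mating efficiency is being pushed below the usable limit by constructs that burden the donor or rearrange in it. Size alone is a weaker explanation, since episomes of around 50 kb can transfer well. A small control should give hundreds of colonies or more, so there is room to improve.

First, digest or sequence plasmid from the actual donor cultures, including a helper-only control for digests. Repeated promoters and terminators can recombine after assembly while antibiotic resistance stays intact. If you find deletions, retransform verified DNA, check several colonies and grow them at 30°C without copy number induction. Recurring deletions call for different regulatory parts or a lower copy backbone.

If the DNA is intact, work on the mating. For Phaeodactylum, grow the recipients for four days on half-strength L1 agar with 5% LB, which can roughly double both the harvest and the exconjugants per cell. A few resident bacteria are no obstacle, but reduce heavy contamination first. Harvest 50 mL of fresh donor at OD600 0.8 to 1.0, resuspend gently in 500 µL SOC, and immediately mix 200 µL with 10⁸ actively growing diatoms. Spread on well-dried plates of the same agar, incubate for 90 minutes at 30°C in darkness, then recover for two days in light at 18 to 20°C. Run five to ten matings per construct and plate everything, using three to five selection plates each. Even five colonies per mating would then give you 25 to 50 candidates.

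The other possibility is that a cassette harms the diatom. Run the small control alongside versions lacking individual cassettes and, if available, a similarly sized construct that expresses no cargo. Rescue by removing one particular cassette points to toxicity. Put that gene under an inducible promoter, such as nitrate reductase, and select with ammonium replacing nitrate to keep expression low.

If yields remain poor, split the cassettes between two vectors with different markers, or use bombardment and accept more screening. Whichever route works, check every cassette by PCR in the resulting clones, because rare survivors may have lost the troublesome part.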